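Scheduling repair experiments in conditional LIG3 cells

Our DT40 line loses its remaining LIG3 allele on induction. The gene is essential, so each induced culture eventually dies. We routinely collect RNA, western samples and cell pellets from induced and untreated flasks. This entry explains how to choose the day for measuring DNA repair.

1. Prepare whole-cell extracts daily, because ligation collapses by days 2 to 3 while the western band persists.
2. Incubate 1 µg with 50 ng of cohesive-ended linear plasmid in ATP/magnesium buffer for one hour at 25°C. This mainly reports LIG3, although LIG1 and LIG4 support repair inside cells.
3. Deproteinize, run a gel, and compare products/(products + substrate) with diluted control extract to estimate remaining activity.
4. Measure repair once activity bottoms out, usually day 3, whatever the blot shows. Apoptosis starts around day 4.
5. Check this timing in your cultures, since other labs' results are mixed.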